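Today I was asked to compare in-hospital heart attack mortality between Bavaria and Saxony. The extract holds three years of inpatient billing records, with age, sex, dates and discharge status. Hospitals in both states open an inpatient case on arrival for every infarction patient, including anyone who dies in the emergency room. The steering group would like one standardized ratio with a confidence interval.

Could a patient who dies twenty minutes after arriving appear in one state's data and be absent from the other's? That happens when one system bills such deaths as inpatient stays and another bills them as outpatient visits, as can occur between Germany and the United States. The more complete recorder then looks worse despite identical diagnosis codes. I would have to restore the missing deaths to numerator and denominator, or remove all same-day stays on both sides.

Here, both states open the inpatient case at the door, so that patient is counted in either place. There is nothing to restore. Removing same-day stays would only discard real deaths, including some that may reflect early treatment.

I'll use the ordinary calculation, dividing in-hospital deaths within 30 days by all inpatient infarction cases. I'll apply one transfer rule, standardize both states to the same age and sex distribution, and give the ratio with its interval. My covering note will say that severity, coding, length of stay and deaths before reaching hospital could all contribute to any difference.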